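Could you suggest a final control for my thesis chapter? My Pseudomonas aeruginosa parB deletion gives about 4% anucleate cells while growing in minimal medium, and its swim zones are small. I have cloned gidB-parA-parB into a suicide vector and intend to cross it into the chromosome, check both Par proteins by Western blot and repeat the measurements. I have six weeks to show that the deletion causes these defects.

Adding a good copy and confirming expression is the standard route, but here a convincing blot does not predict rescue. Your integrant could keep both its anucleate cells and its small swim zones, possibly because of imbalances too subtle for a Western. Support for this is limited, so measure your integrant, but spend your six weeks obtaining a true revertant.

First, make sure the vector carries sacB and has homology on both sides of the deletion. Isolate and freeze the integrant, grow it without selection, and plate on sucrose. Screen several colonies, because some will retain the deletion. Sequence across the repaired locus and confirm by PCR that neither backbone nor duplication remains.

Next, grow parent, mutant, integrant and revertant in your minimal medium and harvest all during exponential growth, since stationary phase raises the mutant's anucleate fraction. Score at least 5,000 revertant cells. Finding none puts the 95% upper bound near 0.06%. Run separate swim and swarm assays.

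Recovery lets you attribute the defects to the replaced region. Look for secondary mutations if verified revertants stay defective.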